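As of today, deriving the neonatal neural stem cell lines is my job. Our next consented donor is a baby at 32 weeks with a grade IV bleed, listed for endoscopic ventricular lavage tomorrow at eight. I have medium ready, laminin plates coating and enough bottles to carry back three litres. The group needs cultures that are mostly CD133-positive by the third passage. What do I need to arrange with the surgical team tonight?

Above all, I need the bloody CSF that comes out before any Ringer's goes in. I will ask for it in a capped 50 mL syringe, taken with minimal suction and marked "first draw", and I will spin and plate it by itself. Filling my bottles will not help purity, since washings grow into cultures with under half the CD133-positive proportion, even by passage 3. Any I keep will stay in their own dishes. This rests on little evidence, so I will stain both cultures at that passage to check.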